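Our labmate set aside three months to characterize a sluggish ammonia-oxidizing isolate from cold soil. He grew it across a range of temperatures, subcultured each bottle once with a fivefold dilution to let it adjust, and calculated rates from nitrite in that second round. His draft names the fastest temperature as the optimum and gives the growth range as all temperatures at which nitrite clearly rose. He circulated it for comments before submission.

The draft assumes that one subculture completes acclimation. Each of his rounds permits only a little over two doublings, and an organism like this can still be losing speed in the third. Both his optimum and his upper limit may therefore be too warm.

He should continue the leading temperature, those on either side and a maintenance-temperature control for at least three passages in total, keeping the dilution and the nitrite level at transfer fixed. His proposed upper limit needs the same test. For every passage, he should fit ln(nitrite) against time over the exponential stretch and record final nitrite. A continuing fall in either measure relative to the control disqualifies that temperature, and an ambiguous trend calls for another passage. The fastest remaining temperature is the optimum, while fading activity belongs in a separate statement. Few data show how widespread such fading is, and steady rates would vindicate his figure.

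Three months is also too short to exclude growth in the coldest bottles. They need about a year, alongside uninoculated controls.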